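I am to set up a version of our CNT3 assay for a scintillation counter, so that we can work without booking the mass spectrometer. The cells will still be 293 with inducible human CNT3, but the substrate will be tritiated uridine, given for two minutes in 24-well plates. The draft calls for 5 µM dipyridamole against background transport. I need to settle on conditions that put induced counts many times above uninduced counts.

I shouldn't assume that the inhibitor will lower the background. When unlabelled uridine is measured by LC-MS/MS in these cells, 5 µM dipyridamole roughly doubles the induced signal and almost quadruples the control, cutting the ratio in half. For that assay the answer is 50 nM nitrobenzylthioinosine (NBMPR), with no inhibitor nearly as good.

Whether the penalty carries over to a labelled substrate and a shorter incubation isn't established. I can't count on the label to remove it, so my first plate has to answer the question.

1. I will seed induced and uninduced cells side by side. Both are essential, because higher induced counts alone could make a narrower ratio look like a success.
2. I will divide each set into replicate wells for no inhibitor, 5 µM dipyridamole and 50 nM NBMPR, keeping the solvent matched.
3. I will add each inhibitor together with the tritiated uridine, using the concentration, temperature and two-minute exposure intended for routine work. The check needs to represent the assay I will really run.
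4. I will stop, wash, lyse and count all the wells in the same way.
5. For each inhibitor, I will divide counts with inhibitor by counts without it, separately for induced and uninduced cells. That gives me two fold changes.
6. I will compare those fold changes. If the inhibitor raises uninduced counts by a larger factor than induced counts, beyond the scatter among replicates, my assay has the penalty.
7. I will calculate induced divided by uninduced for all three conditions, since that is the quantity I have been asked to make large.

If dipyridamole widens the ratio in this format, it is a reasonable choice. If it narrows the ratio, it comes out of the draft. The condition that best separates the two cultures by ratio goes into the final procedure.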